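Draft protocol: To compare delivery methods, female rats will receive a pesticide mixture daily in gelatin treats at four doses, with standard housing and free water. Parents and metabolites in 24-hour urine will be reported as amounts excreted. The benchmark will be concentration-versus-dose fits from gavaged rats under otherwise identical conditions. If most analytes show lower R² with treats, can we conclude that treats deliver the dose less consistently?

Comments: Only one side of this comparison has been scaled by an additional measurement. Such scaling is easily taken for a sure improvement, but where the disturbance it addresses is already small, its own noise can dominate.

The treat results alone include urine volume, with its collection losses. Dilution, which would justify including it, is probably largely averaged out by the housing and the long collection. The treats could then be blamed for scatter introduced by arithmetic.

The conclusion would be unsafe, because conversion alone can reduce R² for most analytes in rats like these. Evidence is limited, but even polar metabolites gain little and sometimes lose. Revise as follows:

1. Compare treats with gavage using concentration in both.
2. Check whether urine volume differs with dose or delivery method.
3. Within the treat animals, fit both concentration and amount, and bootstrap within dose groups to estimate what conversion does to each R².
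4. Use amount only where it convincingly helps, and then use it for both delivery methods.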